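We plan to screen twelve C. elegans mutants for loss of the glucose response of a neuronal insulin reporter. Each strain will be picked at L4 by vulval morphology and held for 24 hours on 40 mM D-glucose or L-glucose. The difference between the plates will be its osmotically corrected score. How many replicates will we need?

Unequal growth rates are the usual worry with mutants, but staging by morphology gives these strains a common start. The weightier matter is that every score has another treatment as its zero. When a reference pushes the measurement in the treatment's direction, the gap shrinks, and replication cannot restore it. In recordings of the proton channel Hv1 in cultured cells, a chelator meant merely to remove zinc promotes opening itself. The activator albumin then seems inert, probably because both favor the same state.

Here L-glucose is the shifted zero. It lowers the reporter as D-glucose does, although equimolar sorbitol does not. Even wild type could score near nothing, and so be indistinguishable from the mutants we want.

Repair the score before choosing a sample size. L-glucose tests whether metabolism is required, and cannot be the sole osmotic control. Pilot wild type on water and on 40 mM D-glucose, L-glucose and sorbitol, over several independent days. Use D-glucose minus sorbitol as the corrected score, and calculate replication from its variability and the smallest loss of response worth detecting. Then carry all four conditions into the screen.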